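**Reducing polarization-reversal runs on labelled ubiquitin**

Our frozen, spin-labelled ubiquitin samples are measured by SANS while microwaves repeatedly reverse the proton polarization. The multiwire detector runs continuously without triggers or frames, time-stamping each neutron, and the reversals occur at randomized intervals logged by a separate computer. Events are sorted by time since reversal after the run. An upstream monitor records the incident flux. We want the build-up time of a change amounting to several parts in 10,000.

When hardware framing follows the polarization cycle, a wire detector can add its own modulation of around 7 × 10⁻⁴ per pixel, with row-dependent phase. This imitates transmission changes in beam spots, reaches low Q along the wires and survives mean subtraction, so it calls for a cycled blank and rules out spot normalization. Here the detector has no frames and runs independently of the randomly timed reversals. No readout pattern can stay in step with them, so the ordinary reduction applies.

1. Bin events by delay after reversal, keeping the two directions separate, because their responses run in opposite senses.
2. Divide each bin by its monitor counts, because random intervals give the bins unequal exposure.
3. Average radially, since the frozen solution scatters isotropically.
4. Subtract the mean over all bins at each Q, which removes static scattering from the solvent and cell.
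5. Fit the build-up, including polarization-dependent incoherent scattering, because that also follows the reversals.

Do not spend beamtime on a cycled blank for detector correction, since it would only add counting noise.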